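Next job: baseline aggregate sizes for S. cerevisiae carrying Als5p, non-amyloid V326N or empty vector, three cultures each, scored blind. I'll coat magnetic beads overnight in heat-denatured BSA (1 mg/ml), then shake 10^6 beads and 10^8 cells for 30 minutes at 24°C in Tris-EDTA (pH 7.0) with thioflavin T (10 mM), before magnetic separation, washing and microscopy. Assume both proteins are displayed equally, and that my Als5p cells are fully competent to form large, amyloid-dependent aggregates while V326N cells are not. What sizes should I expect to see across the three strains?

Let's follow what each ingredient does. Denatured BSA gives Als5p a ligand, and V326N keeps its binding domain, so both strains should attach to beads. Tris-EDTA suppresses calcium-dependent flocculation, but Als adhesion doesn't need calcium. Shaking helps adhesins cluster, while magnetic collection and washing may trim loose cells without erasing a strong difference. So far, we'd expect large aggregates only with wild type.

Then we reach thioflavin T. As a stain it works at micromolar concentrations or below, and we have 10 mM, about 3 mg/ml. Assuming 1 ml, that's roughly 6 × 10^10 dye molecules per cell, vastly outnumbering the adhesins. It binds the very amyloid-like surfaces that hold our aggregates together, and it's present while those contacts are forming. At this level, the cationic dye also self-associates and can coat cell walls and BSA. We should expect it to interfere with aggregation, however competent our cells are.

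As written, we'll most likely see Als5p reduced to single cells or small clusters on each bead, much like V326N, with vector beads nearly bare. Direct bead binding may fall too. To get a true baseline, we should omit the dye, or stain afterwards at around 1 µM, and keep 10 mM as a separate treatment. Without dye, we'd expect multi-bead Als5p aggregates of roughly tens to hundreds of cells, a few cells per bead for V326N, and almost none for vector.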